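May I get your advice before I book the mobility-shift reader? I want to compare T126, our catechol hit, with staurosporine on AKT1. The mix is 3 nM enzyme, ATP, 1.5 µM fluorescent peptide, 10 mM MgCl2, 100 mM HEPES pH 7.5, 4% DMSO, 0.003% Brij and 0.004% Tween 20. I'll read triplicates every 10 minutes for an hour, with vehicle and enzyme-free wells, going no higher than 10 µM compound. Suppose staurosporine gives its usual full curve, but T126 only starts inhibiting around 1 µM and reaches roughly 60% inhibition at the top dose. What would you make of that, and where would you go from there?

I picture T126 leaving its DMSO stock and landing in buffer full of magnesium. A catechol can bind metals, so could it starve the kinase? At the top dose there is one T126 for every thousand magnesium ions. Even perfect one-to-one binding would remove only 0.1% of the magnesium, and binding is weak at pH 7.5, where the catechol is mostly protonated. That cannot explain 60% inhibition.

Next it meets other T126 molecules, with which it might aggregate. But it is at 10 µM or less, surrounded by 4% DMSO and two detergents, so I think it probably stays dissolved.

Then it waits, on the plate and through the hour of sampling, in oxygenated buffer with no reductant listed. Some could become quinone and react with AKT1 cysteines. With only 3 nM enzyme, a small fraction would suffice, so I take this more seriously. If it happens during the run, the inhibited progress curves should flatten while the vehicle stays linear. Straight lines would argue against ongoing inactivation, though not against a reaction completed before the first reading.

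As for the curve itself, an ordinary inhibitor with a slope of one and 60% inhibition at 10 µM has an IC50 near 7 µM and gives about 13% inhibition at 1 µM. That matches your description well.

I would read this as weak inhibition, far less potent than staurosporine, with an IC50 of roughly 5 to 10 µM at your ATP concentration. The curve simply stops early, so 60% is not evidence of a plateau. Book the reader, use fresh dilutions, and label any fit with its maximum fixed at 100% as provisional. Next, extend to 50 or 100 µM if solubility allows, keeping DMSO constant, and test preincubation with and without glutathione. If potency holds, vary ATP to look for competition.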